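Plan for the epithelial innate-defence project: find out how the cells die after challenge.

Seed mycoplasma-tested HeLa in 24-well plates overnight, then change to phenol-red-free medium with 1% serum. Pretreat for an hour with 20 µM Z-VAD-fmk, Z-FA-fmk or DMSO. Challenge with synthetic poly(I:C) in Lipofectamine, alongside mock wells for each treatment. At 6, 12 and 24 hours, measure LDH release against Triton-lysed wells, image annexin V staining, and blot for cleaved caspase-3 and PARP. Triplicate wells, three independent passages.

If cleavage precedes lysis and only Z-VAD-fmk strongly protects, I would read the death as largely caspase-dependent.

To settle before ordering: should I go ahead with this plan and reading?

LDH release reports loss of membrane integrity by any route, so alone it cannot tell you how the cells died. Serum contributes LDH and phenol red can interfere with the absorbance reading, but your medium minimizes both. Lipofectamine or low serum could injure cells without poly(I:C), which the mock wells for each treatment would reveal. Annexin V can also enter ruptured cells and stain them from inside, but your conclusion does not rest on that stain alone.

The more serious question is whether Z-VAD-fmk could protect if caspases were not responsible. It also inhibits cysteine cathepsins, but Z-FA-fmk shares that activity and the reactive group, so cathepsin-driven death should respond to both compounds. Z-FA-fmk can itself inhibit some effector caspases, although that would blur the contrast you require rather than create it. If caspase cleavage merely accompanied death, you would expect LDH release to continue despite Z-VAD-fmk.

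Conversely, blocking caspase-8 during poly(I:C) signalling can divert cells into necroptosis and conceal a real caspase requirement. That route needs RIPK3, which standard HeLa cells generally lack, so it is unlikely here and would not explain strong protection anyway.

Finally, cleavage followed by lysis could reflect either apoptosis with secondary necrosis or caspase-driven gasdermin pores. Both fit your wording, since you claim caspase dependence without naming a particular death programme. Your time points might miss the order of events if death is rapid, but you have already made the reading conditional on seeing that order.

I would go ahead as planned. If cleavage comes first and only Z-VAD-fmk strongly protects, I would be fairly confident that death in these cells is largely caspase-dependent over the 24 hours observed.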